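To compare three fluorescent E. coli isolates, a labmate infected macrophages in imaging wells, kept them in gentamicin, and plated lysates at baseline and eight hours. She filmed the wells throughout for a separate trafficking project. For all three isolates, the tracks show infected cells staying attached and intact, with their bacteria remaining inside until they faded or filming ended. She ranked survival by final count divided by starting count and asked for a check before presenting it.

Her ranking is appropriate. A falling lysate count can overstate macrophage killing when an isolate escapes alive and is then killed by the surrounding antibiotic. Here, individual infected cells were followed for the whole interval, and the bacteria stayed inside for every isolate. That route of loss therefore does not explain the differences, and an extra experiment to collect released bacteria is unnecessary. She should present the ratios as calculated, with variation between replicates, and describe the lowest isolate as the poorest intracellular survivor over these eight hours.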